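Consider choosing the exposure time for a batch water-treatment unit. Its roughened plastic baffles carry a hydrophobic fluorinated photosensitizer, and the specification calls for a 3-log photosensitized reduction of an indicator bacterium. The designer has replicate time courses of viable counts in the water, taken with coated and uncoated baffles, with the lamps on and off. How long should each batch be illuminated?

The time depends on choosing the right background. Fluorinated coatings can almost stop the cell loss that rough plastic causes, so subtracting the uncoated curve can underestimate the killing rate and prescribe needlessly long exposures. Fit the slope k of log10(initial count / current count) against time for each condition. Assuming independent losses, the photosensitized rate is [k(coated, on) − k(coated, off)] − [k(uncoated, on) − k(uncoated, off)]. Divide 3 by this rate, provided the curves remain linear that far. Evidence for reduced adhesion is sparse, so recheck the coated dark loss as baffles foul.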